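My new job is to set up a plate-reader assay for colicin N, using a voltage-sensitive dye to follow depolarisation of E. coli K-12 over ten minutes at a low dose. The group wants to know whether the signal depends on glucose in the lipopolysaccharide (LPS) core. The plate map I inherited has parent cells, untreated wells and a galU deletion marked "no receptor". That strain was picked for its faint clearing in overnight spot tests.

The gene in those "no receptor" wells encodes a supplier of UDP-glucose, and the transferase that uses it, WaaG, is still present. Any remaining supply could put glucose on some LPS. With roughly a million LPS molecules per cell, a small fraction could serve my whole dose. ΔgalU releases potassium almost like the parent, and my dye reports on the same pores. I could wrongly decide that glucose is irrelevant.

The spot test does not reassure me, since overnight growth can rank mutants differently from an immediate membrane response.

I will add ΔwaaG and ΔwaaF, which blocks the core earlier, and treat ΔgalU as a test strain. Their flat potassium traces do not validate them for fluorescence, so I will pilot each at my dose for the full ten minutes. Every strain gets untreated wells. Across three independent runs, I will zero at addition, subtract drift and divide initial slopes by the parent's. A negative control must match its untreated wells. If only ΔgalU responds among the mutants, I will examine its LPS, because residual receptor is still an inference.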